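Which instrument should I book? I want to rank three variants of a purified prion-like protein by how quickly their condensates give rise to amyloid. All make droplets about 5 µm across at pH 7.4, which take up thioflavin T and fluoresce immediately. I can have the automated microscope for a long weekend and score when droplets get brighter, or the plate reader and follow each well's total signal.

Notice that with the microscope, your clock stops only when something already lit looks brighter. If an endpoint isn't bound to accompany the event being timed, a fast sample that never displays it gets ranked as slow.

That could happen to any of your variants. Droplets can stay round, with no visible gain in brightness, while amyloid forms in the sample. We don't know why, or how widespread this is, but your quickest variant could be listed as never converting.

Book the plate reader. Use 10–20 µM dye in sealed wells, agitate them identically, and choose a gain at which preformed fibrils stay on scale. Read every 15 minutes from mixing until the curves level off. Subtract the dye blank, then rank by the time to half of each variant's own rise, across independent preparations. For every variant, confirm by electron microscopy that aged samples contain unbranched fibrils that fresh ones lack.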